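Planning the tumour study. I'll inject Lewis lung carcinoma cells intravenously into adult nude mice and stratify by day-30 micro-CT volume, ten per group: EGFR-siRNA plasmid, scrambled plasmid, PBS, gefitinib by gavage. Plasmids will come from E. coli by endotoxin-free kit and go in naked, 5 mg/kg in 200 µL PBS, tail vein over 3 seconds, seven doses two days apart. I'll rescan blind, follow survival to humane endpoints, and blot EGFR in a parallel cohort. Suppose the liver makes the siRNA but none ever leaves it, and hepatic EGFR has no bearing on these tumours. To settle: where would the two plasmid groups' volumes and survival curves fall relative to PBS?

If the siRNA stays in the liver and hepatic EGFR is irrelevant, I need to ask what else separates the plasmid mice from the PBS mice.

I think first of injection injury. Three seconds is quick, but 200 µL is only about 1% of body weight, whereas hydrodynamic delivery, which strains the heart and damages the liver, takes roughly 8–10%. I would expect little harm, and handling stress should cancel if PBS is given on the same schedule.

The DNA itself would not cancel against PBS. Each dose is roughly 100 µg of CpG-containing bacterial plasmid, and nude mice retain macrophages and NK cells that can respond. Could that slow the tumours in both plasmid groups? It would take substantial, sustained activation to restrain established Lewis lung tumours. Strong responses to plasmid mainly arise when cationic carriers protect it and deliver it to immune cells. Naked DNA is degraded and cleared within minutes, and endotoxin has been minimised, so I expect a small, transient response well below the variation between mice.

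Finally, I wonder whether the plasmid could transfect the tumours directly while passing through the lungs. That would have to reach a sizeable fraction of tumour cells, and naked DNA at this volume transfects very few.

I therefore expect both plasmid groups to overlap PBS, and each other, in tumour volume and survival, with tumour EGFR unchanged on the blot. Any gefitinib response would be a separate matter.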